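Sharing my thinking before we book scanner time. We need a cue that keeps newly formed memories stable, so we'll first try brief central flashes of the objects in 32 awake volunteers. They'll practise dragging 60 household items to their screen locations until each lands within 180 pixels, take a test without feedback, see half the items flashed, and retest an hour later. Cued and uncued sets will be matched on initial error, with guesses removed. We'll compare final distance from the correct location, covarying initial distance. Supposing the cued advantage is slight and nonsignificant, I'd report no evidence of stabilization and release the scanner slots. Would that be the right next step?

What would a stable memory look like here? The volunteer would put an item back where they put it before. That need not be the correct location. Training accepts errors up to 180 pixels, and the first test gives no feedback. A central flash carries no location information either. If it stabilizes anything, it should preserve the remembered position, including its error.

Would distance from the correct location reveal that? I'll try some illustrative numbers. Suppose the initial error is 100 pixels. Let uncued items drift 50 pixels in a random direction and cued items drift 30. Independent errors add in squares, so the final errors are about 112 and 104 pixels. A 20 pixel difference in drift shrinks to 8 pixels in accuracy.

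Could the study detect that much? Each person has at most 30 items per condition. With a residual scatter of 50 pixels per item, the difference between conditions carries about 13 pixels of noise per person. Across 32 people, that gives a standard error above 2 pixels. Eight might show, but a more modest effect of three or four could easily be missed.

Do matching and the covariate rescue it? They balance the size of the initial error but discard its direction. An item could move from 100 pixels left of the target to 100 pixels right and score as unchanged. Removing guesses does not fix that either.

So I would not release the slots on that result alone. I am confident that the planned measure can hide stabilization, though I cannot say whether the flashes produce it. Specify now a comparison of the distance between each item's first and final test placements, cued against uncued. It needs no extra data. Release the slots if that comparison also excludes a useful benefit.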